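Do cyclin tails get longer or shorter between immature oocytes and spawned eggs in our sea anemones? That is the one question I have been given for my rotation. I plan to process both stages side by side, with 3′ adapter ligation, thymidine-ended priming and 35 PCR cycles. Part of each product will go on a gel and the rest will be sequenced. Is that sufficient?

The known difficulty with these amplicons concerns which bases the tail contains. They show far more uridine at its first position than other methods do, so a claim about composition would need stage-matched libraries made another way. My question is only the direction of a length change, and on that, amplicons and gel assays agree for these mRNAs. Whether the first base reads as U or A, it adds one base to the length.

I can therefore use the ordinary analysis. I will keep the two stages together through every step, with the same reagent mixes and cycling. After merging reads, I will count the bases between the UTR end and the adapter, using the same boundary for both stages, and compare the length distributions. On the gel, longer tails should move the product smear upward and shorter tails should move it downward.

I have no need for an additional library method. I will run the experiment as planned, check the trend on the gel, and report the direction of the change.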